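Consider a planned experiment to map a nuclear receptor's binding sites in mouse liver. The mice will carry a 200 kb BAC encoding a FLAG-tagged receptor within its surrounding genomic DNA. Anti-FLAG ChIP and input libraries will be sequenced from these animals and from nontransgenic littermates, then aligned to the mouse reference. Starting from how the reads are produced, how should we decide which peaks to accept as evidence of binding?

An aligner places a read by its sequence, so fragments of the BAC insert are assigned to the native locus wherever the transgene has integrated. Coverage there combines two sources.

Let a window give ChIP signal A and input B at normal copy number. With c times as much template, subtraction yields cA − cB = c(A − B). A small difference can thus become a peak. Littermates lack the added template, so subtracting their signal need not remove it.

This is the likely reason that, in male flies with BAC-expressed Atf3, about a quarter of calls lie in the source interval after both subtractions. More efficient pull-down of transgene chromatin could also explain it. How commonly mouse lines show the effect is unknown, so the first step is a count.

If N peaks were scattered over G mappable bases, a clone of length L would contain N × L/G. Supposing 10,000 peaks and 2 billion mappable bases, a 200 kb clone would hold about one. Count over the clone's full coordinates, and because real sites cluster, count the 200 kb on each side as well.

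If the clone exceeds both benchmarks, peak height cannot settle which calls are real, because height is the quantity in question. Support must come from elsewhere. Learn the receptor's motif from outside peaks, scan the inside ones, and gauge chance matches using random, peak-sized windows within the interval. Since a motif can be unoccupied in liver and a real site can lack one, test decisive sites by ChIP-qPCR with a native antibody in nontransgenic mice.

The algebra also suggests a diagnostic, as cA/cB = A/B. Try calling peaks from a comparison of the genotypes' ChIP/input ratios. Losing the excess while keeping known sites elsewhere would point to copy number, since ratios leave a pull-down advantage intact.

The count determines the final list. With no excess, accept the interval's peaks and flag it. With a pile-up, set them aside, restore only the individually supported ones, and report both groups before assigning genes.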